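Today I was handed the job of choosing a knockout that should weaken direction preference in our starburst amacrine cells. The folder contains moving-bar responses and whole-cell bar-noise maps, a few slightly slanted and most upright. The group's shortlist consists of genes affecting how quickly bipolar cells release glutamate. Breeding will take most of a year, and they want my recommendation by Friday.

This shortlist assumes that release timing creates the preference. Can our maps establish that? They pool overlapping inputs, so I can see a timing gradient while missing differences in field size, orientation or surround. Those could supply almost as much tuning with identical kinetics, and we would spend a year targeting the wrong property.

I need individual input maps first. I'll image glutamate in small dendritic regions during bar noise at several orientations, then extract each site's time course, half-maximum width, long axis and surround. I'll regress each against position along the preferred axis, grouped by cell and animal.

Flashes and moving bars will help me interpret the slopes. If motion responses lengthen toward the exit while flash kinetics match, I should suspect widening fields.

Then I'll sum the fitted inputs and equalize each property in turn. Whichever removes the most selectivity should guide the knockout. These alternatives rest on simulations, so my sum must first predict withheld motion responses at several speeds. Inhibition remains untested.

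On Friday I'll recommend imaging before we order mice.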